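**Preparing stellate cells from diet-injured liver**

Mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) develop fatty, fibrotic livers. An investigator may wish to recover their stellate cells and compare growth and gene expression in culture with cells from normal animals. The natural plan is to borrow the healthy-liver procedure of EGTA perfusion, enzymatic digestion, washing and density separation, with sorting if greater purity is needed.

The borrowed procedure needs one important addition. In the absence of antibiotics, CDAHFD preparations consistently contain bacteria, despite aseptic practice that is adequate for chow-fed mice. Cells that took months of feeding to obtain can be lost within days.

Keep the opening EGTA perfusion free of antibiotics. Make every subsequent solution, including any used for staining or sorting, with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Continue to sterilize the line and filter the enzymes. Comparison cells from chow animals receive the same mixture, as its influence on stellate cells is not established. Because contamination can persist, examine the finished preparation and inspect cultures daily.

The problem is documented in male C57BL/6 mice at one facility, mostly after 9–15 weeks of feeding. Whether the organisms come from the gut or enter during isolation is unresolved. For a different fibrosis model, run an antibiotic-free pilot before altering buffers. For CDAHFD, include the three drugs beginning with the first animal.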